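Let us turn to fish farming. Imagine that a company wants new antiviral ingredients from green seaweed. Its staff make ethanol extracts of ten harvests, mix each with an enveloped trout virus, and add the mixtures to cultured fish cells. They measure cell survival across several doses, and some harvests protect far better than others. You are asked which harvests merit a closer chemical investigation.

Before you pick the winners, remember that seaweed contains chlorophyll, just as leaves do. Its breakdown product pheophorbide A is potent enough that traces might explain all that protection, even with dark incubation. So measure the pigment by calibrated HPLC, and test it pure with the same virus, cells and lighting. That curve tells you what each extract's pigment should achieve alone. Pursue strongly protective harvests that significantly beat their prediction, at non-toxic doses where the prediction is well below complete protection. Results vary among laboratories, and seaweed is an extrapolation, so check that the pigment really works in your system.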